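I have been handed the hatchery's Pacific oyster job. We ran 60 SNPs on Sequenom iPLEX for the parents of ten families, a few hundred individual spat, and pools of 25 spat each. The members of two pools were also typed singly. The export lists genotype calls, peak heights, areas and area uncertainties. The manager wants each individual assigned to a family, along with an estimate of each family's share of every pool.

A quick ratio of raw areas would credit families with alleles that are not there. An absent allele often gets a small area, probably baseline noise, which drags homozygotes toward heterozygotes, especially in weak reactions. So my first move is to subtract each peak's own uncertainty. That can tighten homozygotes markedly, while heterozygotes, with two real peaks, barely move.

For individuals and pools, I will compute x = area_A − uncertainty_A and y = area_B − uncertainty_B. Assays with x + y below about 3 become missing, and I will tune that cutoff on the uncalled assays, keeping those with adequate signal. Remaining negatives become zero. Then p = atan2(y, x)/(π/2), in radians.

Next I need each SNP's mean and standard deviation of p for called AA, AB and BB individuals. Support for subtraction is limited to cluster appearance, and a clean panel may gain little, so I will plot sqrt(x² + y²) against p with and without it.

The other essential is calibrating pools against all three means. If BB sits at 0.8, a pure BB pool appears to contain A, and correcting heterozygote imbalance cannot repair that. I will interpolate linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping beyond the ends.

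Family shares come from nonnegative least squares of pool frequencies on parental mean frequencies, rescaled to sum to one. Each SNP's weight is the squared Welch t-statistic between the clusters bracketing the pool's p. With this few SNPs, shares will be rough. I will check frequencies against the singly typed members, watching for rare alleles erased by subtraction.

For parentage, I will normalise the three normal densities at each individual's p into genotype probabilities. I will also rerun with a 1% genotype error rate, since tight clusters let one conflicting SNP overturn an assignment. Neither model is established as better, but if heterozygotes sometimes lose a peak, I should allow for error.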